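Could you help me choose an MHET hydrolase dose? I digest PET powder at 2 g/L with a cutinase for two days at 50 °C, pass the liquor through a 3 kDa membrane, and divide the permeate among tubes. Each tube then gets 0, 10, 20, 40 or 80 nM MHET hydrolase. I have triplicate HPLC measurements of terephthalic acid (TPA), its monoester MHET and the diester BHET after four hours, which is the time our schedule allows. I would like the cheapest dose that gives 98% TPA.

You can choose directly from your four-hour data. Dosing gets harder when free MHET hydrolase shares a vessel with a cutinase that is still attacking plastic. There, even a little can slow depolymerization, while relief of MHET inhibition pays off late, so conversion may fall with dose at 24 hours and show an optimum only near 48. Reports differ between laboratories, and a one-pot process would need its own time course to check.

Your enzyme goes into permeate. The membrane has already removed both PET and cutinase, leaving no depolymerization to slow. I would proceed as follows.

1. Convert peak areas to molar concentrations with standards.
2. Calculate purity as TPA/(TPA + MHET + BHET) for each tube.
3. Verify that the sum stays about constant across doses, as a routine mass balance.
4. Take the lowest dose whose replicates all clear 98%.
5. Confirm it on another batch of permeate, preferably one rich in MHET.

If no dose reaches the target and MHET is what remains, extend the range upward.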